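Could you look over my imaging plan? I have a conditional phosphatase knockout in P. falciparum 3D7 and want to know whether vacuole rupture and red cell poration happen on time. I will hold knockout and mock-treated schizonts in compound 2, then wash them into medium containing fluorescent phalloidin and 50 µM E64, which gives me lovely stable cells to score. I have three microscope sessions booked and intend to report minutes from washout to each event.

Take E64 out of the dishes you will time. Vacuole rupture and poration still happen under it, but can take about twice as long and become more scattered. Treating both populations equally does not cancel this, since your phosphatase might act through a protease that E64 inhibits.

Hold both populations in 1 µM compound 2 for five hours, then wash into 37°C medium with phalloidin. Start filming four minutes after washout. Run a pilot to 30 minutes and choose later windows from that distribution.

Score vacuole rupture by DIC as a sudden loss of contrast with more distinct, mobile merozoites. Poration precedes host rupture by seconds, so image quickly, or report host rupture as its upper bound. Keep cells already ruptured in the first frame as at or before four minutes, and report the fraction that never ruptures.

Use a separate E64 dish to ask whether poration occurs at all. Labs disagree about the delay, and evidence that it hides phenotypes is thin, so compare the knockout-minus-control difference with and without E64 across your sessions.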